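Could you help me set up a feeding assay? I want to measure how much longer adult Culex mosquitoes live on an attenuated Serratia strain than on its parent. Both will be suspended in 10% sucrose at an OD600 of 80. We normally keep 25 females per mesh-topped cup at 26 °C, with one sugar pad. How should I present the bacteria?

Notice that your treatment would occupy the animals' sole source of something essential. Calories can be plentiful while another need goes unmet, and the resulting weakness gets attributed to whatever is being tested. Isolated mouse muscle, for instance, shows no detectable rise in protein synthesis when stretched in buffer with glucose and amino acids, yet responds in complete medium, possibly because the buffer lacks nutrients.

Your pad supplies both fuel and drink. Once it is thick with bacteria, deaths from lacking clean water could count as virulence. In Aedes aegypti, separate water can add about three days to median survival with wild-type Serratia, but about twelve with an attenuated mutant, so withholding it shrinks the very gap you want. The evidence is limited and the mechanism untested, so for Culex this is a suspicion to check.

Give every cup, controls included, one sugar feeder and one of sterile water, spaced so that nothing wicks across. Change the water daily, and offer no clean sugar beside the bacteria. Run matched cups without water for every treatment. Since water may reduce bacterial intake, plate about six guts per group from spare cups at 24 to 48 hours, and report the two conditions separately.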